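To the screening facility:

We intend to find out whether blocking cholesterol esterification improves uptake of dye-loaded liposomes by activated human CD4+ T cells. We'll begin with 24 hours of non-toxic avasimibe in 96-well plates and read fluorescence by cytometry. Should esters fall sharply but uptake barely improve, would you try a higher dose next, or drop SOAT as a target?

Thanks for asking early. Both options let a single compound speak for its target. A compound with two actions reports their sum, and if they pull in opposite directions, a useful target can look worthless. Raising the dose may just strengthen the unwanted action.

Besides inhibiting SOAT, avasimibe suppresses glucosylceramide synthase (GCS) in activated human CD4+ T cells. Their plasma membranes gain ceramide and lose about as much hexosylceramide as with the GCS inhibitor D-PDMP. Support for this is still limited, and we don't know its effect on liposome uptake, but it might conceal the benefit you want.

We would next run a plate with vehicle, avasimibe, pactimibe and eliglustat for every donor. Pactimibe blocks SOAT and leaves GCS working, and we'd titrate it to the same ester depletion without toxicity. Eliglustat shows what selective GCS inhibition does, which D-PDMP cannot, owing to its other effects. Please grow companion flasks so that we can measure membrane ceramide and hexosylceramide under each treatment.

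If pactimibe improves uptake with those lipids unchanged, while eliglustat reduces it, opposing effects are the likely explanation and SOAT is worth pursuing. Set SOAT aside only if pactimibe also disappoints despite depleting esters and sparing sphingolipids.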